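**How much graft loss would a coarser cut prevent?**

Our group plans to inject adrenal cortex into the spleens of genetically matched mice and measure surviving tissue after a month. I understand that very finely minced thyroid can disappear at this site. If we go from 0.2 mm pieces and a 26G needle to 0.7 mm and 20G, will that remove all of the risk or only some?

**Best answer:** For mouse thyroid in the spleen, that switch takes you from grafts that vanish within a month to grafts with intact follicles, whether size or delivery is the reason. It doesn't promise that every piece survives or supply a figure for adrenal tissue, and results differ between laboratories. Measure your own gain by putting equal masses of both sizes through one 20G needle. Check delivery on day one, then survival and central necrosis at four weeks, since oxygen still limits thick pieces. Take 0.7 mm and 20G as your starting point.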